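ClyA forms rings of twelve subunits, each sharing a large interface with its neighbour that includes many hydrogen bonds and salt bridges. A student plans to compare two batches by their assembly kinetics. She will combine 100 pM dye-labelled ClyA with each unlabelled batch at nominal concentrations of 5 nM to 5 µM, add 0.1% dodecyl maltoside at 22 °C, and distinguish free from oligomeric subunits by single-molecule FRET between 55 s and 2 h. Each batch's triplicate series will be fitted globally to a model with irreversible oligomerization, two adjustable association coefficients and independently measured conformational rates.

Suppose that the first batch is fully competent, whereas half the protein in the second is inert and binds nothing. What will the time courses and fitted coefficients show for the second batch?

The second batch should behave like the first at half the nominal concentration. Each association rate experienced by a labelled subunit depends on a coefficient multiplied by the concentration of competent partners, so a fit that assumes twice the true concentration will halve the coefficient. The 100 pM tracer contributes only about 4% even at the lowest concentration.

Appreciable dissociation within two hours could spoil this reading, because the irreversible model would absorb the reverse reaction into its coefficients. However, large interfaces with many hydrogen bonds and salt bridges should make subunit loss slow, and in closed rings each subunit is held on both sides. The competent protein is also identical in both batches, so irreversibility is a reasonable approximation for this comparison.

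The simple reading holds. Assembly will take about twice as long where association is limiting, with a smaller difference at high concentrations, where the unchanged conformational step limits the rate. The labelled subunits can still be incorporated to the same eventual extent, and both fitted association coefficients will be about half those of the first batch.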